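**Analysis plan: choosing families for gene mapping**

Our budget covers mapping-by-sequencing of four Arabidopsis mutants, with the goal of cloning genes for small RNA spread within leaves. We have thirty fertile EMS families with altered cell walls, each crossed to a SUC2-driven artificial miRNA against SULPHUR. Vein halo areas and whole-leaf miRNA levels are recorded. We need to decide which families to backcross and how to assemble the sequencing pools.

We will rescore the families before committing to sequencing. Phloem transport and primary plasmodesmata can preserve halos in movement mutants, so our present ranking could exclude the genes we want.

We will replace the reporter by crossing in an epidermal ATML1 version, making bleaching depend on secondary plasmodesmata. Priority goes to families with partly regreened blades, ideally retaining epidermal silencing. Those with little miRNA remain eligible when their mesophyll/epidermis miRNA ratio is lower than the reporter parent's. Each pool will contain partly regreened F2 plants homozygous for the new reporter.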